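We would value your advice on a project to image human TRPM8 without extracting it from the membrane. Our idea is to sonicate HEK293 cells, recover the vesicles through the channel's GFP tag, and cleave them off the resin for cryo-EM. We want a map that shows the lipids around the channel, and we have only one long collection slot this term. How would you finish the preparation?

I would include size exclusion. Avian TRPM8 vesicles image poorly after affinity capture alone, and the column greatly improves contrast and distribution. The full procedure also yields human TRPM8 structures, though how much the column contributes there is unresolved.

Keeping everything cold, concentrate to 0.5 ml, spin at 10,000g for 2 minutes, and run the supernatant over Superose 6 Increase 10/300 in elution buffer. Reconcentrate the void peak, typically at 8.5–9 ml, to about 30 µl and freeze immediately. Keep the column unless identically frozen, column-free halves of your eluates prove consistently good.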